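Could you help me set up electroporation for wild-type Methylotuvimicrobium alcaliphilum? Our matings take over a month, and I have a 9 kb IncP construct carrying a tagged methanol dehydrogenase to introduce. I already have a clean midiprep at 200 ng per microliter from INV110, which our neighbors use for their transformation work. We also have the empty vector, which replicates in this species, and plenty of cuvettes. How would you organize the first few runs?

Colony yield in this organism can depend decisively on the E. coli strain that supplied the plasmid. DNA from hosts lacking Dcm, or both Dam and Dcm, can produce empty plates. INV110 lacks both. That helps with recipients that attack methylated DNA, but here methylation seems to be protective, although the mechanism has not been established.

1. Replace the midiprep first, since this matters more than any instrument setting. Transform your construct into TOP10 or DH10B, both Dam⁺ Dcm⁺, and purify it again. Do not substitute JM110 or a B strain such as BL21.

2. Trace the origin of your empty vector. Prepare it in the same host as the construct, and remake any stock whose history is unknown.

3. Pulse the construct, the empty vector and a no-DNA sample in parallel. If only the empty vector transforms, investigate the construct or its preparation. Growth without DNA points to a selection or contamination problem.

4. Keep the DNA source constant while comparing wash buffers, voltages and recovery times. Start with overnight recovery without antibiotic, treating it as a guess to test against shorter and longer periods.

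5. Repeat the comparisons about three times. Calculate efficiency as colonies / (micrograms of DNA × fraction plated). If you pulse 0.5 micrograms and plate one fifth, divide the count by 0.1. Confirm transformants by PCR.

6. If both IncP plasmids still establish poorly, consider cells cured of the native plasmid, a likely competitor. Curing can improve conjugation by roughly two orders of magnitude, so returning to matings may leave the obstacle in place. A gain for electroporation remains an inference.

The host advice rests on limited evidence and does not establish that Dcm alone is enough. You can check it by including an equal mass of your INV110 DNA. Measure efficiency in your own strain, since laboratory-adapted derivatives may behave differently.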